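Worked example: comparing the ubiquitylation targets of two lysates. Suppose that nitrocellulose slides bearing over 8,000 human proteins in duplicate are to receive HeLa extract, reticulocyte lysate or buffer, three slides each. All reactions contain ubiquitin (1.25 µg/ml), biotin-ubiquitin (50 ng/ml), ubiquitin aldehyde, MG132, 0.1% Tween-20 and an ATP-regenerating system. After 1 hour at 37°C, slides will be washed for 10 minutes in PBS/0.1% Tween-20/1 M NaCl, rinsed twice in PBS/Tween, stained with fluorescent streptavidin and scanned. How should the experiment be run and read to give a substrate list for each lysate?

Streptavidin reports biotin however it is held, so we should ask whether ubiquitin that is merely bound could pass for ubiquitin that is conjugated. The added ubiquitin totals roughly 150 nM, whereas most ubiquitin-binding domains have dissociation constants of tens to hundreds of micromolar. Few sites will be occupied, and those will empty early in a ten-minute wash. Any unusually tight binder will also appear on the buffer slides. Chains made in the lysates can hold on better, but this chiefly concerns a small, recognisable group of ubiquitin receptors, which can be annotated as such. The planned wash is adequate for the screen.

Process all nine slides together, using one array lot, and scan at a single setting that avoids saturation. Subtract local background, normalise to the printed control spots, and average the duplicates, treating each slide as one replicate. Compare each lysate with buffer, controlling the false discovery rate and requiring a clear increase, such as twofold, on all three slides. Compare the lysates directly before calling a target specific to one, since a protein can narrowly miss a cutoff.

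The proteins reproducibly above buffer with HeLa extract form its in vitro substrate list, and those above buffer with reticulocyte lysate form the other. The overlap gives the shared targets, and significant differences between lysates give the targets each prefers.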